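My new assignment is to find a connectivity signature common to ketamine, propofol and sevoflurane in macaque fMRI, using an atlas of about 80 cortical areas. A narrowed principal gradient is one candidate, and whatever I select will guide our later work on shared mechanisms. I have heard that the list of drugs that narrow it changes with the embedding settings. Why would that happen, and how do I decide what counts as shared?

The list does change in these data. Normalized angle at 10% density, the default, finds ketamine and deep propofol. Keeping 50% or 90% of connections brings in light propofol and deep sevoflurane, and cosine brings in those two plus light sevoflurane. Alpha makes no difference to the list. On defaults alone, I could discard my candidate because sevoflurane seemed to be an exception.

The reason is less settled. Most probably the alternatives respond better to real changes of state. But the effects might be similar, with noise deciding the marginal tests, and cosine might partly reflect a sparse graph nearly breaking apart through movement or physiology.

To check, I'll scale every drug-versus-awake difference by its pipeline's between-scan standard deviation within animals, then see whether any advantage holds consistently, in the same direction, in quiet scans with well-connected graphs. Without that, I claim no extra sensitivity.

I'll fix the defaults as primary, add cosine at 10% and normalized angle at 50% and 90%, and keep alpha at 0.5. The mechanism team will get the entire drug-by-pipeline table before I strike narrowing off our shortlist.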